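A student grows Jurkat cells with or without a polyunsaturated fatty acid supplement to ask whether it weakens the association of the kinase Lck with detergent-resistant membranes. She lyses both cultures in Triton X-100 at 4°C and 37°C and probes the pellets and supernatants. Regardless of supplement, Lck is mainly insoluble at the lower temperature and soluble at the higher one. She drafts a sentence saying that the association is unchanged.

**1. Does her experiment justify that sentence?**

It does not, because both readings may be saturated. Weakly and strongly associated Lck could each resist extraction at 4°C and each dissolve at 37°C.

**2. What should she do next?**

She should find an intermediate temperature at which Lck in untreated cells is just starting to dissolve. A weakened association should already give way there. Although 20°C is a reasonable first guess, it is not widely validated, so she should try several. With the temperature then fixed, she should extract both groups for 10 minutes in pre-equilibrated 1% Triton, using a controlled block. She should blot equal shares of each fraction and compare background-corrected pellet/soluble ratios from three or more biological replicates with Welch's t-test. The original temperatures and a cytosolic GFP lysis check serve as controls.

**3. What would greater solubility in supplemented cells at only the new temperature mean?**

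It would indicate that association persists but is weaker. It would not distinguish altered lipids from reduced acylation or changed anchoring proteins, and she should verify membrane localization by microscopy.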